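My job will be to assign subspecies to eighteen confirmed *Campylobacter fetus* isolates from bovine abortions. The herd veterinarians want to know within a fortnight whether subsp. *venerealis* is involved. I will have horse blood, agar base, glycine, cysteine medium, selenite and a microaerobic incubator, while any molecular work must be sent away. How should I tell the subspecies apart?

My first thought is the traditional 1% glycine plate, where growth means subsp. *fetus*. But then one preset number would dismiss *venerealis* before anything else was considered. Limits chosen to suit the average case tend to cut off the edges of a population. I remember that brain scans suffer from this: software excludes anything too dim to be ordinary brain, and cortex darkened by EEG equipment goes untested and seems silent.

At the edge of my population would be the more glycine-tolerant *venerealis*. I could tell a veterinarian that venereal infection wasn't involved when it was. H2S and selenite wouldn't rescue biovar intermedius, because it shares both positive reactions with *fetus*.

The particular fact I need is that *venerealis* can grow at up to 1.1%. Colonies at 1% therefore settle nothing, and I'll require growth above 1.1% for *fetus*. I'll pour 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, calculated with the blood included, and inoculate duplicates at McFarland 1 for three days at 37°C. The cutoff has only modest support, so typed *fetus*, classical *venerealis* and intermedius controls go alongside. I'll report the concentrations tested and send away anything borderline or presumptively *venerealis*.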